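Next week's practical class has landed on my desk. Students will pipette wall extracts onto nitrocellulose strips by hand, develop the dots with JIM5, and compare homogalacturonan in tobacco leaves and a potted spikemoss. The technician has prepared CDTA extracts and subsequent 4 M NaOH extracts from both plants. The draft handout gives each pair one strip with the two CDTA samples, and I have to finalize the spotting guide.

A dot darkens only if the solvent has freed its target from the wall. CDTA generally does that for flowering-plant pectin, whereas spikemoss pectin is freed mainly by NaOH. The draft could therefore convince students that spikemoss lacks homogalacturonan.

I will have them spot both extracts from each plant, matched for starting wall mass, and develop all four dots with JIM5. It can still bind after 4 M NaOH despite the loss of esters. Since that varies between labs, I will rehearse beforehand with a duplicate strip in LM19.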